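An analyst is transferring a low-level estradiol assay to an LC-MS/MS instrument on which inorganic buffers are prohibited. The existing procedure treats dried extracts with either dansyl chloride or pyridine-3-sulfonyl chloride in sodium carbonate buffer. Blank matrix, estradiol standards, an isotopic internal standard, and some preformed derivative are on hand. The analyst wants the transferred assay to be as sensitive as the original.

Question 1. Which base should replace the buffer, and why?

Quinuclidine in acetonitrile is the first choice because it should give about as much product as carbonate with either reagent. The textbook catalyst DMAP can be expected to give roughly two-thirds as much with dansyl chloride and under half with pyridine-3-sulfonyl chloride. Halving the product doubles the quantification limit at constant noise. Quinuclidine is the stronger base and may deprotonate the phenol better, although that explanation is unproven.

Question 2. How should the analyst run and check the reaction?

1. Combine the dried extract with the sulfonyl chloride and quinuclidine free base in acetonitrile. Include enough base for the liberated HCl and a further equivalent for a hydrochloride reagent.
2. Heat initially at 60 °C for 15 minutes. This suits dansylation but needs confirming for the other reagent.
3. Vary base concentration and time in replicate spiked extracts, and settle where the signal plateaus.
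4. Prepare a carbonate benchmark with equal amounts of estradiol, since a plateau does not demonstrate good conversion. Desalt both sets in the same way.
5. Compute 100 × (product area with quinuclidine)/(product area with buffer), looking for about 100%. Use absolute areas, because a co-derivatized standard shrinks along with the analyte.
6. Infuse preformed derivative after the column while injecting a reaction blank. A dip where the product elutes reveals suppression, which could be mistaken for poor conversion.
7. Route early-eluting base to waste, and determine the quantification limit in matrix.

Question 3. How far can the choice be generalized?

The evidence is slim and concerns only relative yields for estradiol, so the benchmark should be repeated for other analytes or bases. Equaling carbonate does not prove complete conversion, which requires measuring leftover estradiol. The base must also be chosen for each reagent, since both DMAP and quinuclidine work with the activated aryl fluoride MPDNP-F.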